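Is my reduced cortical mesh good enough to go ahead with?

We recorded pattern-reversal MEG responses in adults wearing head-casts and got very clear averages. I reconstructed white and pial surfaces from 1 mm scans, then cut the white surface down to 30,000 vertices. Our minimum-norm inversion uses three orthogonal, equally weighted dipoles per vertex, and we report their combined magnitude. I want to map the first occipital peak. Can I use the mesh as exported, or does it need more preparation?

Best answer: Use it as exported. Extra preparation matters when each source is locked to a single direction and the data are clean. In that case, white-surface normals can be a poor guide to current flow, and vectors joining paired white and pial vertices tend to fit better.

You have three equally weighted components at every location, so the data determine the direction. Rotating those axes leaves the combined magnitude unchanged, and your mesh only supplies positions. Check co-registration as usual, compute the lead fields, and map your occipital peak.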